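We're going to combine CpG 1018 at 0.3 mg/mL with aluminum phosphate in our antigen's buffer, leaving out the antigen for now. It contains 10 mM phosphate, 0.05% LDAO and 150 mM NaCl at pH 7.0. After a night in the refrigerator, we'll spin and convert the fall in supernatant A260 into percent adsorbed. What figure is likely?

Protein absorbance would be the usual concern, but your tubes contain no protein. I'd look instead at whether the readout can tell your chosen state from others. A signal that responds to several states overstates any one of them, especially a rare one. Ordinary antibody assays for the blood protein ANGPTL3, for example, exaggerate its active three-chain form by counting single chains too.

Your falling absorbance counts adsorbed CpG along with any that becomes insoluble. Aluminum phosphate is negatively charged and should bind little, yet you might calculate 10–40% and believe you had useful adsorption.

Suspect the detergent first. At 0.05%, LDAO can deplete unbound CpG, apparently by precipitating it, even at your pH and salt and without cloudiness. It can do so in an aluminum-free control as well. Not every lab finds this, so test your buffer. Take aluminum-free CpG, with and without LDAO, through the same night and spin, read against matched blanks, and divide the first concentration by the second. If the ratio is below one beyond replicate error, reduce or remove LDAO, and measure adsorption only where recovery is complete.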